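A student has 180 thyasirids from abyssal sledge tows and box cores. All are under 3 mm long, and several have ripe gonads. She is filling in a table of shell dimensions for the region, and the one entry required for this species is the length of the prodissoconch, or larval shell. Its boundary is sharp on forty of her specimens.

**When would a collection like hers mislead?**

It could mislead about full-grown size or shape. Mature animals may continue growing, and shallow or small samples can consistently miss larger ones, so those claims need deep, voluminous hauls or a caveat.

**Does that affect her entry?**

It does not. The prodissoconch is complete early in life and keeps its dimensions however large the animal becomes.

**What should she do?**

She should measure the forty clear prodissoconchs in a consistent orientation and report their mean, range and number. No further collecting is needed.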